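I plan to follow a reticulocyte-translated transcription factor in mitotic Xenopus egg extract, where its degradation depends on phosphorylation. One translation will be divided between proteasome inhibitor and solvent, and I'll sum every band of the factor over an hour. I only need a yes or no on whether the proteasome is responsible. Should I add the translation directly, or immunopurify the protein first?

A mobility shift could be mistaken for loss, but summing every band takes care of that.

The subtler issue is that your starting material comes from a reactive mixture, and reactions often touch more than their intended targets. In DNA footprinting, for instance, treatments meant to cut at guanine and adenine also cut at a thymine substitute, for unknown reasons. Your lysate may likewise phosphorylate the factor, hurrying some of it towards a hyperphosphorylated form that escapes destruction in the extract.

That misleads anyone measuring how much can be degraded. But degradation still occurs, both your tubes receive identical substrate, and you ask only whether the inhibitor blocks the loss. A protected residue cannot reverse that answer.

Add the translation directly, 2 µL to 18 µL of extract at 25°C. Express each summed signal relative to time zero, and compare inhibitor with solvent.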